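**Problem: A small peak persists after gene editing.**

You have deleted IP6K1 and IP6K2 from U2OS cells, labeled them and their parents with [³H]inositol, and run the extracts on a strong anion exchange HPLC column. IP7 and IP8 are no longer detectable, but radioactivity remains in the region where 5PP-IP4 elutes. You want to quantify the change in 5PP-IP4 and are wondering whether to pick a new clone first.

Signal in this region has several sources. I(2,3,4,5,6)P5/I(1,2,4,5,6)P5 elutes first and increases when IP6Ks are lost. It is followed by 5PP-IP4, apparently together with an unknown compound. A broad integration window can thus make a large loss look slight, and even a narrow one need not reach baseline.

**Take these steps before replacing the clone.**

1. Check that IP6K3 is also undetectable. If so, leftover counts alone are not evidence of surviving kinase.
2. Locate both minor peaks using I(2,3,4,5,6)P5 and 5PP-IP4 standards.
3. Above all, integrate them individually. If they merge, rerun with smaller fractions.
4. Normalize the later peak to lipid radioactivity, and divide knockout by same-experiment parent to obtain R. Do this in three or more experiments.
5. Report 1 − R as the IP6K-dependent portion, and leave the remainder unassigned.

That portion can be most of the peak in untreated cells, although the calculation runs low if the unknown compound increases after editing. Support is limited to one cell line and separation method, so rely on your measured ratio.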